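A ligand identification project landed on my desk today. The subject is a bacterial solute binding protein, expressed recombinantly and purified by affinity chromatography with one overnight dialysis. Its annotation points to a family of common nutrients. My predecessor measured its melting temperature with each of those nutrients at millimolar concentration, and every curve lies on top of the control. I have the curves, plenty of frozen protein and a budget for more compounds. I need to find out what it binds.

The standard move would be to buy a broader library, but that assumes the first panel was tested against empty protein. These proteins can carry host metabolites through purification. A preparation can show no shift with its true ligand and then shift by around 10 °C once exhaustively dialysed. The answer may already be on the old plate.

I am tempted to argue that excess ligand should stabilise even occupied protein. Equilibrium theory does predict that, but responses have been recovered by stripping nonetheless, so the argument is no reason to skip it.

Nor is one dialysis reassuring, because released ligand rebinds. The fraction free to leave is about KD/(KD + [empty protein]), which is only 1% for a KD of 0.2 µM and 20 µM empty protein.

My plan is as follows.

1. I will dialyse against four successive changes of buffer with strong agitation, saving some untreated protein. A lower baseline melting temperature afterwards would support ligand removal.
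2. I will repeat the original panel with 20–40 µM protein and 1–2 mM compounds, then fill any gaps in the predicted class. These first two steps matter most.
3. If nothing responds, I will unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative melt and rescreen. That melt shows folding without proving the site empty.
4. I will take shifts of about 2 °C or more to calorimetry, along with related compounds, since shift size predicts affinity poorly. A stoichiometry well below one suggests residual ligand or inactive protein, so I would strip further and see whether it rises.
5. Only if stripped protein stays unresponsive will I buy other compound classes.

The evidence covers few proteins, and carryover is inferred, so success is not assured. Mass spectrometry could test occupancy in my own sample.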